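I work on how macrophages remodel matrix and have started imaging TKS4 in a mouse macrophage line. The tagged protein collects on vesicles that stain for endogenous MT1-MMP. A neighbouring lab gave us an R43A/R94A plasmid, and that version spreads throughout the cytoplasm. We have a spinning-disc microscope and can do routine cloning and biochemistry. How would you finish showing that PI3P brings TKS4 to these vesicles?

I would first separate those substitutions, since together they may remove a protein contact along with lipid binding. Their TKS5 counterparts do exactly that. R42A has no detectable phosphoinositide binding but mostly stays on endosomes and associates with MT1-MMP, while R93A keeps most lipid binding and fails at both. TKS4 single mutants follow the same localisation pattern, but verify their binding yourself.

1. Build R43A and R94A in full-length TKS4 and the isolated PX domain.
2. Test all of them for lipid binding and MT1-MMP co-immunoprecipitation. This matters most, because only a mutant that retains the partner can isolate the lipid's role.
3. Quantify fluorescence in segmented vesicles, comparing cells with similar TKS4 and MT1-MMP levels.
4. Image wild type while inhibiting VPS34 with 6 µM SAR405 for 15 minutes, confirming depletion with a PI3P probe.
5. Knock out MT1-MMP, then restore it with or without its cytosolic tail.

Claim a lipid contribution if the selective mutant and the inhibitor agree. The TKS5 evidence rests largely on cancer lines with extra MT1-MMP, so PI3P could count for more in your macrophages.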